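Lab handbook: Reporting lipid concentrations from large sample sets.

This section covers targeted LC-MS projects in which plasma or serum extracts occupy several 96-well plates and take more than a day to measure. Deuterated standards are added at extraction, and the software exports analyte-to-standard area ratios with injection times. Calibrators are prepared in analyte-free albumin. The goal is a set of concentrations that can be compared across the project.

1. Include a full calibration series per plate, evenly spaced, because ratios can drift despite co-eluting deuterated standards, notably for sphingolipids.
2. Fit each series individually, weighted by 1/concentration, because a combined fit leaves time trends uncorrected.
3. Calculate (ratio − intercept)/slope from the acceptable curve closest in time on that instrument. This matters most, since an outdated slope biases results proportionally.
4. Plot slopes and six pooled controls per plate against time, because r² cannot reveal drift and its direction is unpredictable. Corrected controls should stay flat. Stable classes may need no correction.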